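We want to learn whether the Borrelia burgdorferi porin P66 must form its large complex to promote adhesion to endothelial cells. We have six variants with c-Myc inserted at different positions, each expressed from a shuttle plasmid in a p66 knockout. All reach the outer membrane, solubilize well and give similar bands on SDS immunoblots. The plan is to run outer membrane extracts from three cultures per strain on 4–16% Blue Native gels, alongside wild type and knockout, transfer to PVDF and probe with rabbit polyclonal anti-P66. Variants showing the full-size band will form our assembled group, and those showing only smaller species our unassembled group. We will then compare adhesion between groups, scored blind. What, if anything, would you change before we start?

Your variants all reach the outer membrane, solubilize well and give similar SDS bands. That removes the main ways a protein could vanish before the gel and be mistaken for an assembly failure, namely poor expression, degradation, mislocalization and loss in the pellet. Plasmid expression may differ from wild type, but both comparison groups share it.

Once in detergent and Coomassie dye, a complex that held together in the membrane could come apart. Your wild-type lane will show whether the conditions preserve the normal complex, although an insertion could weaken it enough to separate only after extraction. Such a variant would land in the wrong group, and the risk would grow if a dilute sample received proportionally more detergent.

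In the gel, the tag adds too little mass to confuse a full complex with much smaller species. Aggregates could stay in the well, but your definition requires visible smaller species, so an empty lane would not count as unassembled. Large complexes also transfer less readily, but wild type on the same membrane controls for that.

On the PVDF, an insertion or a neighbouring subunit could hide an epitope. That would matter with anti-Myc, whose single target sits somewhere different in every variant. Could it matter with the polyclonal too? A serum may owe most of its signal to a few epitopes, and you do not know how many remain accessible in the assembled protein. Your SDS bands cannot tell you, because denaturation exposes buried sites. A variant's complex might thus fall below detection while its smaller species stays visible. If that variant adhered well, you would wrongly decide that adhesion needs no complex.

Logic takes this no further than a possibility. There is experimental evidence, though limited, that the pattern does occur, and that anti-tag antibodies reveal some missed complexes while failing on other variants altogether. The cause is uncertain, and nothing you have described predicts how your six will behave.

I would therefore stop short of assigning groups from anti-P66 alone. Run each extract twice and probe the second native blot for c-Myc, then assay pore activity independently in planar bilayers alongside wild type and knockout. Treat a specific large band on either blot as assembly, and require both loss of normal channels and only smaller species on both blots for the unassembled group. Normal channels without a large band leave a variant unresolved. I am confident this reduces misclassification, though partial defects may remain hard to place.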